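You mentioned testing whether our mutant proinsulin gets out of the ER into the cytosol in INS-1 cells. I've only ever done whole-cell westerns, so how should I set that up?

I'd use digitonin to release the cytosol while leaving the ER intact, then blot the fractions.

1. Compare mutant and wild type, each with and without 10 µM MG132 for three to four hours, since cytosolic proinsulin is rapidly degraded. A tag distinguishes yours from endogenous proinsulin.

2. Wash one to two million cells per condition and resuspend in 100 µL cold 20 mM HEPES pH 7.4, 110 mM potassium acetate and 2 mM magnesium acetate, with protease inhibitors and 10 mM NEM.

3. Add digitonin for ten minutes on ice. First titrate 0.005 to 0.04%, choosing the lowest concentration that releases GAPDH but retains PDI.

4. Spin at 1,000×g for five minutes, then clear the supernatant at 100,000×g for 30 minutes to remove vesicles and granules. A 16,000×g spin leaves small vesicles whose cargo looks cytosolic. Wash the first pellet and lyse both pellets in RIPA.

5. Run equal cell equivalents on a reducing Tris-tricine gel and transfer to 0.2 µm membrane. Probe for proinsulin, GAPDH, PDI, ERGIC-53 (for transport vesicles, which PDI can miss) and a soluble granule marker such as chromogranin A, because granule leakage can mimic ER exit.

Look for mutant in the final supernatant that increases with MG132 while the ER, vesicle and granule markers stay behind. If it is faint, immunoprecipitate the supernatant. To confirm it is free, prepare some without protease inhibitors and check that trypsin digests it without added detergent. Loss of the cytosolic signal with the p97 inhibitor CB-5083 supports retrotranslocation over failed ER import.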